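Cells loaded with a voltage dye glow brighter as potassium rises. If the voltages behind that glow are calculated with exaggerated sodium and chloride permeabilities, their range shrinks, and a tidy calibration credits the dye with too much sensitivity. Whatever a fit is free to change pays for mistakes in what was held fixed.

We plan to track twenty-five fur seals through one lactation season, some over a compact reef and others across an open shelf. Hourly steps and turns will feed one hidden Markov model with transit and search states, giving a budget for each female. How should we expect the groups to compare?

Here we fix the state count instead of permeabilities, and budgets take the strain instead of sensitivity. If shelf females search more loosely, they will probably appear to travel more and forage less, because one search state can leave broad searching classed as transit. This needs checking in fur seals, and unlike the dye's error, it has no common correction factor.

1. Also fit a pooled model with focused search, broad search and transit, trying about 25 starts.
2. Map both classifications.
3. Accept the third state if it clears winding stretches out of transit.
4. Add focused and broad search for each female, and see whether the reef–shelf gap remains.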